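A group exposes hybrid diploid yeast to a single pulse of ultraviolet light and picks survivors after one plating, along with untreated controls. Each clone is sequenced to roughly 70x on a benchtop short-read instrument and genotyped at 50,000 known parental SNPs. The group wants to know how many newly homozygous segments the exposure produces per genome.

Suppose each of M heterozygous markers is miscalled as homozygous for a given parent with probability e. Independent errors would give about 2M × e^k false runs of k markers, making even triplets look convincing.

However, adjacent markers share reads, so one alignment error can affect them all. The expectation is really M × q(k), where q(k) is the chance that a false run of k starts at a marker. This can greatly exceed 2e^k, and depth does not remove systematic errors. Since M is large and real events are rare, short false runs can distort the count.

Longer runs are harder to produce falsely, so begin by requiring ten SNPs before merging and leaving shorter runs unconfirmed. Ten is a thinly tested empirical value, so calibrate it.

A homozygous diploid transmits one allele to all four spores. Sequence complete tetrads from several clones, scoring 4:0 as confirmation and 2:2 or 3:1 as contradiction. Calculate f(k) = contradicted tracts / tested tracts. Apply to both groups the smallest cutoff at and above which f is zero.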